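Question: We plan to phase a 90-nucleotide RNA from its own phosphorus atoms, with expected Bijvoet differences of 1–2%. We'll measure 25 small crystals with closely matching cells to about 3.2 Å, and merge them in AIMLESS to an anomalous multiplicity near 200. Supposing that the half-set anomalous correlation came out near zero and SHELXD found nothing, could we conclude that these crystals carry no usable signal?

Best answer: No, because your conclusion would rest on a minute contrast that is only visible after much larger variations have been corrected away. Repeated measurement beats down random scatter, but offers no such guarantee against imperfections in the correction. A blank result can thus describe the processing as much as the sample.

For you, the contrast is between Friedel mates and the correction is scaling. In multi-crystal sulfur SAD on protein, data that look empty after AIMLESS can yield most of the sites after phenix.scale_and_merge, probably because less scaling error gets into the differences. For phosphorus this is only a suspicion, and mobile phosphates could defeat you anyway. Still, you would risk abandoning a solvable crystal form.

Test the merge before judging the crystals. Run all 25 unmerged data sets, consistently indexed and with Friedel mates separate, through phenix.scale_and_merge, which applies local scaling and anomalous weighting. Compare the half-set anomalous correlations, and run up to 10,000 SHELXD trials on the new intensities. A real rescue should give a distinct high-scoring group on the plot of CCall against CCweak, which you should then confirm by density modification.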